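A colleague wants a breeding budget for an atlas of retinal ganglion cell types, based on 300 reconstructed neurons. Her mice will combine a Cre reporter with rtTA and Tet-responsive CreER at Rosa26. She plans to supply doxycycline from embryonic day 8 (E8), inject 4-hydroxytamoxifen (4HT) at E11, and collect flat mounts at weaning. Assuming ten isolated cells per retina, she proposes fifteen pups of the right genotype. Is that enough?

Most people would add spare pups and raise 4HT if yields disappointed. Neither fixes this plan: in these mice, doxycycline started after about E5 labels few or no ganglion cells, even with high-dose 4HT.

She should pilot plug-timed starts at E0, E2–E4 and E8, with fixed doses, the E11 injection and matching doxycycline-only litters. E2–E4 gives sparse, dose-dependent labeling, though sometimes none; E0 permits some recombination without 4HT. Even working regimens leave about a third of retinas blank.

Set the budget from the measured yield, blanks included, of a regimen with usable labeling and unlabeled controls.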